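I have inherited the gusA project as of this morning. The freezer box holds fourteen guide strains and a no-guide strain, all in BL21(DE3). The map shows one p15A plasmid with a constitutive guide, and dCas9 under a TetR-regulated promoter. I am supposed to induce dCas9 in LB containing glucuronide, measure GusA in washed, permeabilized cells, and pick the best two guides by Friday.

Could inducing dCas9 switch gusA off by itself? That happens with pBAD, because 0.2% arabinose suppresses the gene, probably through catabolite repression. With such a plasmid I would begin without arabinose and let leaky expression supply the dCas9.

This promoter responds to anhydrotetracycline, though, so no sugar enters the culture and that concern does not apply. I will add our normal dose to every strain, including the no-guide control. Then I will divide the control's OD-normalized rate by each guide's and take the two largest ratios.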